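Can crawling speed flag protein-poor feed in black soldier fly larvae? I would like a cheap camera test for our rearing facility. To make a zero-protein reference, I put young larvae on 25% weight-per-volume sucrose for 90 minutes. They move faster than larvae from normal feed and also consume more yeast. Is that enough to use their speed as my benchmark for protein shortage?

The usual move is to treat extra yeast feeding as proof that the speed reflects protein hunger, but your syrup may create two needs at once. At 250 g/L divided by 342 g/mol, it is about 0.73 M. Drosophila larvae get thirsty on less than that, and a short spell on water normalizes their crawling with no protein at all. Your camera could end up detecting a need for water.

I would not assume soldier flies are equally sensitive, so test yours. The deciding step is to transfer syrup-treated larvae to plain water for 15 minutes, then record them alongside fed larvae and larvae that stayed on syrup. Clean them all quickly and in the same way, or washing may hide the difference. In spare batches, check whether syrup increases uptake of dyed water.

If water abolishes the speed increase, drop this benchmark. If some increase remains, it may be nutritional, so see whether restoring protein removes it. Validate yeast feeding separately by checking that it stays normal after complete feed containing the same sucrose concentration.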